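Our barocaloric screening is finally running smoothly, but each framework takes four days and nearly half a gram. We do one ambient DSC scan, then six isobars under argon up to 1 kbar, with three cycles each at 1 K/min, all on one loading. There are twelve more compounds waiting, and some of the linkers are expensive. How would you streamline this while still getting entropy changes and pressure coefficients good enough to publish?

I'd screen all twelve by ambient DSC first, then give the promising ones four isobars and save the full protocol for the best two or three.

First, repeat diffraction and a wide ambient scan on powders you've already run. Within hours, gas entering the pores can lastingly shift a transition by tens of kelvin and deactivate material, partly as a dense polymorph. Argon may spare yours, so check each framework. If one changes, use a nonpenetrating oil, or expose it until stable and treat it as a new material. Then use its post-exposure ambient scan, fit dT/dp to pressurized points only, and report entropy per total and active mass, using diffraction across the transition.

For screening, cycle 5 to 10 mg three times to get the entropy change, hysteresis and any first-cycle effect. Where the volume change is known, estimate the pressure coefficient with Clausius-Clapeyron, and set aside compounds whose hysteresis exceeds the shift expected at 1 kbar.

Under pressure, condition the sample until its peak is stable, then run one cycle each at ambient, 300, 650 and 1,000 bar. Finish with a wide ambient repeat to reveal degradation. That is as few as six cycles instead of eighteen, or roughly a day and a half. Keep 1 K/min, since faster scans inflate hysteresis, but scan only about 20 K beyond stable peaks. Add pressures if the boundary curves or disagrees with your estimate, as argon may be entering the pores.

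Try 150 to 200 mg, with an inert spacer and a matching calibration, keeping larger loadings for weak or broad peaks. Recovered powder can be reused if its diffraction pattern, transition temperature and heat are unchanged.

Before switching, reanalyse your existing data using only four isobars and one cycle each, then rerun one known compound at the lower mass. Agreement within about 5% would justify the shortcut. For headline compounds, add a second loading to get realistic error bars.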